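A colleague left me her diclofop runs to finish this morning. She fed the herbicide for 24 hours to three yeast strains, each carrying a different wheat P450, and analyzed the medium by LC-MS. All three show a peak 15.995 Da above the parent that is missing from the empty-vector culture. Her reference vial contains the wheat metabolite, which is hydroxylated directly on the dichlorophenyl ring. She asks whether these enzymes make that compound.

Matching the new peak to her reference is the obvious place to start. Could the long incubation make that misleading? It can when an aryl methyl becomes a primary alcohol, which yeast cultures may carry all the way to the acid. But her metabolite has its hydroxyl directly on the ring. It is a phenol and cannot take that route. I will go ahead and compare accurate mass, retention time and fragments with the standard, and report each enzyme whose peak matches as making the wheat metabolite.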